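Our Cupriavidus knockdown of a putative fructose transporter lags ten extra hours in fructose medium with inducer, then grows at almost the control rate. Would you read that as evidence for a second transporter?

Not yet. A long lag followed by almost normal growth more often means that cells with broken or weak CRISPRi have taken over. With a doubling time of two to three hours, a ten-hour delay would need only about 3 to 10% of the inoculum to be escapers.

The quickest test is to restreak the grown culture and retest several colonies beside the original strain, with identical precultures and fresh inducer. In order of likelihood:

1. If the lag is gone, suspect escape and sequence the guide and dCas9, including their promoters. Restart from fresh colonies and keep precultures off fructose. If the construct is intact and still represses the target, a mutation activating another uptake route becomes plausible.
2. If the lag returns and topping up the inducer extends it, repression was fading. This is especially relevant with anhydrotetracycline, which needs protection from light.
3. If the lag returns regardless of top-ups, the cells may be slowly accumulating enough of your transporter or switching on another. Check by RT-qPCR that the target stays repressed during outgrowth, and try a second guide. Inducing at inoculation may also favour weakly repressed cells that carry no mutation. That explanation is unproven, but try adding inducer in early exponential growth on fructose, with more than three doublings left, and see whether the rate falls further.

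The decisive experiment is an in-frame deletion with complementation. If the deletion still grows on fructose, you have evidence for another route, and RNA-seq during that growth should suggest candidates. Use filter-sterilised fructose and include a no-carbon control.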